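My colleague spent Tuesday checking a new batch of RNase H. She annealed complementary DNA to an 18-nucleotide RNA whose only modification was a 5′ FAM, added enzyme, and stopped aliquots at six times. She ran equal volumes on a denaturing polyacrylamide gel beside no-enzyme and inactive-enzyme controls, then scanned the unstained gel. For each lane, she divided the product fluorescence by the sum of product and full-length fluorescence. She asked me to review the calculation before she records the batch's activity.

Her calculation is appropriate. It assumes that a mole of product and a mole of substrate give about the same signal, so that is the assumption I reviewed.

It can fail when the intact molecule carries a quencher as well as a fluorophore. With a FAM–BHQ1 probe, much of the quenching can disappear during denaturing electrophoresis, probably because BHQ1 is chemically altered. The remainder has to be measured in the gel, since a correction borrowed from solution can make cleavage look far too low.

Her RNA carries FAM alone. Both the full-length molecule and each visible fragment contain one dye and no attached quencher, so there is no such correction to make. She can finish in the ordinary way.

1. Confirm that none of the bands saturates the scanner, and rescan at lower gain if necessary.
2. Locate the full-length RNA using the two controls, and inspect those lanes for degradation that occurred without active enzyme.
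3. Subtract local background from each band. Call the full-length intensity S, and add all the shorter fluorescent bands to obtain P, because RNase H can cut at several positions.
4. Calculate the fraction cleaved as P/(P + S). Taking the ratio within a lane cancels modest loading differences.
5. Check that P + S is roughly steady across the equally loaded lanes. A decline would be a reason to look for lost material, including small fragments that ran off the bottom.
6. Plot the fraction against time. Multiply the slope of the early, linear portion by the starting substrate concentration to obtain the initial rate.

Provided those routine checks pass, she should record the activity from her existing fractions, together with the enzyme amount, buffer and temperature.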